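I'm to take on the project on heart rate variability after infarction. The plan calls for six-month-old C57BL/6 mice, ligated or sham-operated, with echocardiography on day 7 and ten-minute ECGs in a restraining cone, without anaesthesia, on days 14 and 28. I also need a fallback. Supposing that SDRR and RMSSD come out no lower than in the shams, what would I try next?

Everything rests on a subtraction, and I don't know how much there is to subtract from. A signal that is nearly exhausted in the controls will look flat whatever further harm is done.

My controls would be C57BL/6 mice in a cone. Under restraint that strain has a quick, regular heartbeat, probably from sympathetic predominance, and infarction may scarcely lower its variability. I could end up abandoning a real effect. Telemetry is tempting, but it too can show no change in this strain, and whether habituation helps is untested.

My next move would be a background with more variability in that same cone. C57BL/6 × 129/Sv F1 hybrids can offer three to four times as much, with a 60–80% drop after infarction. Other groups' results are mixed, so I need my own pilot, and I may as well run it before any surgery. I'll acclimatise a few of each background and record for ten minutes. If hybrids come out severalfold higher, I'll size the groups from their spread, assuming a smaller drop. With about half likely to die, ten infarcted survivors means ordering 20 females or 25 males.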